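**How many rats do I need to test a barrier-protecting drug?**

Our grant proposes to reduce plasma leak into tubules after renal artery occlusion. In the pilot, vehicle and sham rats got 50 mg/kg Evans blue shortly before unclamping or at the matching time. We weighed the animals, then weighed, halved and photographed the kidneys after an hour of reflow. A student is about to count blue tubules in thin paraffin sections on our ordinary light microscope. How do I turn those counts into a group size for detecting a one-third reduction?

**Accepted answer**

Change the endpoint before calculating power. Those counts may sit near zero however much protein escaped, because transmitted light can miss extravascular dye in thin paraffin sections. Leaving off the counterstain will not rescue it, and adding rats will not either. Get your mean and variance by staining the pilot blocks for albumin itself.

First, recut the blocks, retrieve antigen and quench endogenous peroxidase. Try rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C, then peroxidase-linked secondary at 1:400 for 50 minutes. Develop in diaminobenzidine (DAB) for five minutes and counterstain in hematoxylin for one.

Second, tune retrieval and dilution until sham signal is faint and restricted to vessels and tiny tubular droplets. Hemoglobin also develops DAB, so include injured sections with no primary and with DAB alone.

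Third, have your student count tubules with luminal or diffuse cytoplasmic brown on coded slides, leaving out blood and reabsorption droplets. Obtain one percentage per zone per rat. High scores should accompany blue parenchyma in your photographs and a raised value of 100 × kidney weight / body weight.

Fourth, choose a primary zone. For 80% power at a two-sided 5% level, you need roughly n = 16 × (SD / difference)² rats per group. Here SD is the standard deviation between vehicle rats, and the difference is one third of their mean. Allow extra animals, since pilot estimates are imprecise.

Finally, keep a neighboring slide unstained to follow reflow. Blue red cells entered after unclamping, swollen vessels full of them suggest trapping, and colorless capillary beds suggest that blood never returned. This matters because a drug that worsened reflow could deliver less albumin and appear protective.

Support for this limitation of the dye is sparse and descriptive. You can check it by seeing whether your brown tubules are colorless on the neighboring slide.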